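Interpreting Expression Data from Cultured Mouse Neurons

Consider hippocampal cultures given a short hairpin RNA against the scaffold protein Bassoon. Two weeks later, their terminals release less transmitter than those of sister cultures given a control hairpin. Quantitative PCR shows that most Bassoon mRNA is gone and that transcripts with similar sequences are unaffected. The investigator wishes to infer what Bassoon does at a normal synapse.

These measurements cannot establish that only one component changed. In fly neurons, silencing an active-zone gene can reduce a partner's transcript and protein nearly as effectively as silencing the partner itself. Whether this happens in a given mouse culture must be tested.

List the partners whose loss would also weaken release, such as Unc13a, Rims1, Rimbp2 and Cacna1a. Quantify them alongside Bassoon against stable reference genes, using enough independent cultures to resolve a one-third decrease. Verify reductions by staining active zones. Wherever a partner declines, interpret the phenotype as following a combined loss.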